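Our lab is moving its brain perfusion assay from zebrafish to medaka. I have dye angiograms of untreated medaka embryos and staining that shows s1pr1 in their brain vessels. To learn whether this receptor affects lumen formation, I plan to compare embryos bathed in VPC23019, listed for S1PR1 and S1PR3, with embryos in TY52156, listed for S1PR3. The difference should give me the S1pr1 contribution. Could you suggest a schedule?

Schedule a test of drug specificity first, because your subtraction assumes that mammalian labels hold in fish. In zebrafish, 100 µM TY52156 is selective for S1pr1, whereas 50 µM VPC23019 appears to cover S1pr1, S1pr2, S1pr3a and S1pr5a. Your comparison would there cancel out the very receptor you want. Likewise, the S1PR2 drug JTE013 at 50 µM does not reverse the effects of excess zebrafish S1pr2. These profiles are provisional and cannot be transferred to medaka, so build your own.

Prepare mRNA for each medaka receptor expressed in the tissue, including those the drugs supposedly spare. Inject each separately at the one-cell stage and titrate until you get a repeatable defect. A receptor that produces no scorable defect remains untested.

Next, bathe siblings in vehicle or several concentrations of each antagonist. The zebrafish window is 5.5 to 24 hours post fertilization, but medaka develop more slowly, so match by stage. Compare the share of abnormal embryos, and keep the drug and concentration that rescue S1pr1 overexpression alone.

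Then run your angiograms and confirm any change with an s1pr1 knockout.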